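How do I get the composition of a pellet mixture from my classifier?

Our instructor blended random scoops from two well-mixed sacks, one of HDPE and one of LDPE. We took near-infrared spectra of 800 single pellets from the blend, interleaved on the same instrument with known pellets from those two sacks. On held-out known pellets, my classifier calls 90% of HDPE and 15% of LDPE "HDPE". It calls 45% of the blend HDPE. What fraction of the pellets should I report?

Invert the confusion matrix as usual. The HDPE fraction is (0.45 − 0.15)/(0.90 − 0.15) = 0.40.

This calculation misleads when error rates are borrowed from different material or another laboratory, where each class may give different signals. You would then need to identify a random sample independently. Your reference pellets came from the same sacks and were scanned alongside the blend, so their error rates apply. Report 40% by count, with an interval from bootstrapping both the held-out pellets and the blend.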